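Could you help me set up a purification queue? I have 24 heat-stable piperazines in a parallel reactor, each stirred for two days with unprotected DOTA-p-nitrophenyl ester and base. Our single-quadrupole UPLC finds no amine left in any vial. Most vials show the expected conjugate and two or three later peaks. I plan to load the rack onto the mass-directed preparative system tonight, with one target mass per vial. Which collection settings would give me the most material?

The biggest gain will probably come from heating the rack before you queue it. Those later peaks may be conjugate with one to three extra p-nitrophenyl groups on the chelator. A collector triggered by the product mass sends them to waste, whereas heat converts them into product.

For each vial, extract ions for the neutral masses amine + 386.18 + 121.02n, with n from 0 to 3. Your quadrupole will show steps of 121 for singly charged ions and 60.5 for doubly charged ions.

Stir every vial containing adducts at 70 °C for 3 hours. Do this before evaporating or adding acidic diluent, since removing base should slow cleavage. Vials without adducts need no heating.

Cool samples and confirm that the adducts have gone and the product has grown. Continue heating any stragglers with hourly checks, stopping if degradation appears. The gain is not well established, so judge it from these traces.

Then evaporate and collect on the product mass, using C18 and water/acetonitrile with 0.1% TFA. Freeze-dry fractions that are at least 95% pure and free of adducts and metal complexes.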